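You add catalase to honey, much of its antibacterial activity vanishes, and you declare that all of that was peroxide. You've probably overcounted. Catalase does destroy peroxide, but for reasons still unsettled it can also blunt methylglyoxal, another of honey's inhibitors.

Or you block lysosomal digestion overnight with bafilomycin, find your protein in the Golgi, and decide it never travels to lysosomes. But the drug's target also acidifies the Golgi, and you've probably stalled its departure. Both tools have changed something you assumed they left alone.

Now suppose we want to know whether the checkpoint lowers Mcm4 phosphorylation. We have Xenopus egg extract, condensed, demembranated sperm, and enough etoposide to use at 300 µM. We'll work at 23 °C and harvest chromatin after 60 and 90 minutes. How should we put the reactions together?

Notice that our starting material still has to become a nucleus, and whatever interrupts that will get mixed into our answer. Assembly is our methylglyoxal, or our Golgi exit, and disturbing it would make the checkpoint look too powerful.

Put etoposide in with the sperm and it can trap topoisomerase II as chromatin unpacks. Nuclei stay small and bind less Cdc7 kinase, checkpoint or no checkpoint. That is probably why checkpoint-driven dephosphorylation can then strip Mcm4.

Unlike honey's components, our two processes can be separated in time. Start with sperm, watch for nuclei, and add etoposide at about 30 minutes. Different groups get different results, so include additions at 0 and 15 minutes, and check whether early dosing causes Cdc7 loss that 5 mM caffeine cannot rescue.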